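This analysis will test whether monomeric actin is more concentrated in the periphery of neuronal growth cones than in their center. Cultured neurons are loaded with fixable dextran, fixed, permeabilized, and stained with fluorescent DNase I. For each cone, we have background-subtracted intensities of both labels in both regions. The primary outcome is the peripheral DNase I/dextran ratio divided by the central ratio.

Because DNase I also labels mitochondria and filament pointed ends, volume normalization alone is insufficient. We will extract living sister cultures for 3–5 minutes with 1% Triton X-100 in osmotically matched cytoskeleton buffer containing phalloidin and taxol, then wash, fix, stain, and image them identically. Each region's residual fraction, defined as mean extracted DNase I intensity over mean fixed-first intensity, will accompany the primary outcome. A larger central fraction, which limited evidence predicts, will indicate that enrichment is probably understated. A larger peripheral fraction will flag a possible artifact.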